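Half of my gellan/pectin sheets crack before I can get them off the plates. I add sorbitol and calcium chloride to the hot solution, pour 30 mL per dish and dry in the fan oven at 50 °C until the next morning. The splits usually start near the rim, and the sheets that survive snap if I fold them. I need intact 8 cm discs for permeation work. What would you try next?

My best bet is that the sheets are overdried and underplasticised. A night in a fan oven strips out the water that keeps them flexible, and sorbitol does little in a very dry film. The thin edge dries first and sticks to the wall, so shrinkage tears it there.

For the next batch, replace the sorbitol with glycerol at about 30% of polymer weight, with a second set at 40%. Dry on a level shelf at 35 to 40 °C with little airflow, stopping when the surface is no longer tacky. Then hold the dishes for 48 hours at about 53% relative humidity, in a closed box over saturated magnesium nitrate, before peeling. Run a scalpel around the rim while the sheet is still slightly damp so that it can shrink freely.

The next suspect is calcium, since too much makes gellan brittle and can start gelation during pouring. Include a set with half your current dose, added slowly as a dilute, hot solution, and pour into warm dishes. If the mixture still turns lumpy, cast without calcium, then dip the dried sheets in 1 to 2% calcium chloride for a minute or two. Put about 5% glycerol in the bath and rinse to limit plasticiser loss, and dry them again with the edges held flat.

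The quickest check is to leave some broken pieces overnight in the humidity box. If they fold, drying is the main problem. If they still snap, look to the plasticiser and calcium. Should the sheets bend well but tear on peeling, switch to polystyrene or PTFE dishes.

Cast in dishes at least 12 cm across, scaling the volume by area, so you can discard the rim and cut your 8 cm discs from the conditioned centre. Use the lowest glycerol level that gives intact discs, because it raises permeability, and keep it and the conditioning the same for every sample you compare.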